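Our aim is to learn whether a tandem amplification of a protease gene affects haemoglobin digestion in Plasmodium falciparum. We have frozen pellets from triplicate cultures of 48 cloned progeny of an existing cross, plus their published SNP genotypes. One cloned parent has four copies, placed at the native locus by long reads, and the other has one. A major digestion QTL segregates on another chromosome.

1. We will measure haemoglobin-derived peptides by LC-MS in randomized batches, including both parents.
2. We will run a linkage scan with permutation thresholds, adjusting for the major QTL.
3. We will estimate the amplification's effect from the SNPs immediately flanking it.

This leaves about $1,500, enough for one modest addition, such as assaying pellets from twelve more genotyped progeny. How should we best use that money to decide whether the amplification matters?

The flanking SNPs in step 3 tell me which parent supplied that stretch of chromosome. They tell me how many protease copies a clone carries only if the array has been inherited and maintained intact. Tandem repeats can shrink or expand by unequal recombination, both in meiosis and during asexual culture, and extra copies may be lost if they are costly. A clone could therefore have the four-copy parent's SNPs while carrying one or two copies. Several such clones would dilute a real dosage effect.

I also see a problem with a positive result. Any linked variant from that parent, including one in the protease's own coding sequence or promoter, would produce the same association. As written, the outline tests the haplotype, and its connection to dosage remains an assumption.

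My other worries are largely answered. The long reads place the copies at the native locus, so the markers are in the right region. Randomized batches should keep instrument drift from following genotype, and adjusting for the major QTL should stop it from swamping a smaller effect. The progeny are cloned, which makes mixed parental genotypes unlikely, although it does not prevent later changes within the array.

Twelve more progeny would take the sample from 48 to 60 and narrow the standard error by only about a tenth, with their copy numbers equally unknown. Measuring the copies helps whichever way it comes out. If all clones match their flanking markers, step 3 is validated and a null result limits how large the effect can be, though a positive one could still reflect a linked variant. If several differ, they offer a chance to separate dosage from haplotype. I cannot predict how many will differ, but I am fairly confident that this is the better purchase.

I would spend the money on copy number qPCR, or digital PCR if affordable, for all 48 progeny against a single-copy reference gene, with both parents as calibrators. I would take the DNA from the same pellets used for LC-MS, reserving a portion before extraction, since another passage may carry a different array. Then I would estimate the effect from measured copy number, still adjusting for the major QTL.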